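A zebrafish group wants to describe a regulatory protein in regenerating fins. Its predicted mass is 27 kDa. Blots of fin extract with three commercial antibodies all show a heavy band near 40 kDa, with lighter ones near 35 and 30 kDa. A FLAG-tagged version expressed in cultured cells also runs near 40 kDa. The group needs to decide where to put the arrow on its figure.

Start from how a band forms. Roughly, below saturation,

signal ∝ protein abundance × antibody binding.

An abundant bystander bound weakly can therefore outshine a scarce target bound well. Binding depends on the immunogen, so antibodies raised against overlapping regions can recognize the same bystander. Three suppliers may amount to one observation.

Now consider position:

apparent size of standard = apparent size of untagged protein + tag shift.

The shift can exceed the tag's mass, notably with acidic tags such as FLAG. The standard can thus land beside the bystander while the real protein runs lower. Brightness, agreement and alignment can all favor 40 kDa and all be wrong.

What distinguishes the target is its dependence on its own gene. Each of the three bands needs that test, and the procedure follows.

1. To obtain independent recognition, map the immunogens and add an antibody against an unrelated region.
2. To remove the tag shift, run untagged, tagged and empty-vector transfections together, probing for the protein itself. Take position from the untagged product.
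3. To raise the target's signal, choose a regeneration stage rich in its mRNA.
4. Most importantly, load equal amounts of wild-type and knockout or knockdown extract, and probe with every antibody. Confirm depletion yourself, since insertion mutants can retain full-length transcript.
5. Lacking a clean knockout, add a species whose protein differs within one immunogen. The candidate should vanish with that antibody and persist with one against a conserved region. Enrich a scarce target first so that absence means something.

Put the arrow on the band that follows depletion, appears with unrelated antibodies and matches the untagged product. Being faint and low proves nothing by itself. Experience behind this approach is narrow, so measure your own tag shift. Without these controls, label apparent sizes only.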